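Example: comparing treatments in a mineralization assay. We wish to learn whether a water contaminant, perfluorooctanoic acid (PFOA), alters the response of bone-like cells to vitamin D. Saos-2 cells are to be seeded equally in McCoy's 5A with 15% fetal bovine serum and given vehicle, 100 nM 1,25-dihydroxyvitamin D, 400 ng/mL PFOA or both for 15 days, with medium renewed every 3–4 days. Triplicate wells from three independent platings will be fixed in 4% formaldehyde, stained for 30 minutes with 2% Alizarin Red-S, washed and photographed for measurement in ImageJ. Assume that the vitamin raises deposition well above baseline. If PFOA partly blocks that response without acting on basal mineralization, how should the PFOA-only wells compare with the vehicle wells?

Your comparison depends on what vitamin D signalling the vehicle wells already have. Serum contains vitamin D metabolites, so PFOA could in principle lower staining by blocking that background stimulation. However, 15% serum should supply the active hormone at roughly tens of picomolar at most, largely protein-bound and thousands of times below your dose. It would have to drive a substantial share of basal deposition for a partial block to show, which is unlikely.

I also wondered whether the cultures would mineralize enough without added β-glycerophosphate. McCoy's 5A is already rich in phosphate, Saos-2 cells have high alkaline phosphatase activity, and we are assuming a clear response to the vitamin. Faint vehicle staining could hide a small basal decrease, which would limit how firmly you could claim no effect, but it would neither create a difference nor hide a substantial loss of the stimulated signal.

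The PFOA-only wells should therefore look essentially the same as the vehicle wells, with similar Alizarin Red area and intensity. Vitamin D alone should stain most strongly, and the combination should fall between that and baseline. The evidence for a partial block is that the increase from PFOA alone to the combination is smaller than the increase from vehicle to vitamin D alone.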